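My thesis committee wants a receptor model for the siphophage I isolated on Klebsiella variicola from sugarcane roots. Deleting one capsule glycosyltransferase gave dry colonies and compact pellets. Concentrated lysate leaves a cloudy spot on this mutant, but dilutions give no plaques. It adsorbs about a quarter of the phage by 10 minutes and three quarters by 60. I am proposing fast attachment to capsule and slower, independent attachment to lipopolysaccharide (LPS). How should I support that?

First find out what polysaccharide your mutant still makes, alongside other capsule mutants whose binding you also measure. Dry colonies only demonstrate loss of bulk capsule. Even deleting the initiating transferase WcaJ can leave large polymer and substantial slow adsorption, whereas another deletion may leave almost no binding.

1. Grow the wild type, your mutant and at least one with a different capsule gene deleted. A spontaneous rough, resistant isolate is worth including.
2. Take about 10⁹ CFU from each for hot phenol and water extraction. Clear away protein and nucleic acid, precipitate with ethanol, ultracentrifuge out the LPS, and dialyse.
3. Use 12% SDS-PAGE and alcian blue to look for material above roughly 250 kDa. Judge the size pattern, as total polysaccharide can hold steady when LPS replaces capsule. Inspect LPS on a separate silver-stained gel.
4. Repeat your 10- and 60-minute measurements across the panel at one cell density, finishing the wild type before its first burst. Express adsorption as 100 × (1 − free titre / cell-free titre at the same time).
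5. Keep separate scores for spots and single plaques. Your cloudy spot could be enzyme acting on leftover polymer.
6. Restore each deleted gene and measure expression of its neighbours, because other transferases may have been turned down too.

Now read the curves against the lanes. Should uptake grow only in mutants with large polymer, that polymer becomes the best candidate. A mutant with intact LPS that hardly binds would count against your model. Should uptake continue with no detectable polymer, test your proposal with capsule and LPS double mutants.

Support for the leftover-polymer explanation is narrow and correlational, and other groups' findings vary. Check any band in your strain with capsule antiserum or a specific depolymerase, because alcian blue also stains other material. Until then, tell your committee that residual capsule has not been excluded.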